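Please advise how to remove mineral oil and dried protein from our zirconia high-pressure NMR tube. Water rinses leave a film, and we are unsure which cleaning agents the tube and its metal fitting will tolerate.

Use warm detergent, since water alone won't lift the oil, and the oil shields the protein beneath it. Zirconia is chemically very resistant, so the parts to protect are the metal, the seal and any bonded joint.

Drain the tube, remove the O-ring, and detach the fitting only if it is designed to come off. Fill from the bottom through thin PTFE tubing with 1 to 2% neutral laboratory detergent or SDS at about 40 °C. Soak for 30 minutes, flush and repeat. For remaining protein, soak the bore for a few hours in fresh 1% Tergazyme, keeping the level below the fitting. Rinse about ten times with deionized water, then briefly with isopropanol, and dry with nitrogen.

A film that still makes water bead is probably oil, which a quick hexane rinse of the ceramic bore, followed by isopropanol, should remove. Keep solvents away from seals and adhesive.

Wash the fitting with neutral detergent only and dry it promptly. Avoid bleach and hydrochloric acid, which pit steel, strong alkali, which attacks aluminium, and hydrofluoric acid, which attacks zirconia. Skip wire brushes and autoclaving, since scratches and steam weaken the ceramic, and ask the manufacturer before sonicating.

Finally, inspect for chips, fit a new seal, and pressure-test the tube filled with water, behind a shield and outside the magnet.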